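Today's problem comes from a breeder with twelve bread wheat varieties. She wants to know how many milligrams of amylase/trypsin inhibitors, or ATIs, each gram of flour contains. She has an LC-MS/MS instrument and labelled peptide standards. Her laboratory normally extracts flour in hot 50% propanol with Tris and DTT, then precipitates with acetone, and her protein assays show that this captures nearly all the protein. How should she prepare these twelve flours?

She should use a milder solvent, ammonium bicarbonate. Remember that ATIs are salt-soluble and form only a few percent of flour protein. Her assay mostly sees gluten, so it would barely register their loss. Expect the propanol workflow to give a lower ATI sum, particularly through the inhibitors 0.19, 0.53 and WASI. You might hope the CM types would compensate, but expect little or no gain there.

Here is the recipe. Extract 50 mg of flour twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Pool and vacuum-dry the supernatants. Redissolve in equal volumes of Tris buffer, pH 8.5, and 1-propanol, then add the standards. Reduce, alkylate, dry and digest overnight with trypsin. For each ATI, nanomoles in the whole extract times kilodaltons, divided by milligrams of flour, gives mg/g.

Won't her standards fix poor recovery anyway? No, they correct ion suppression, and they cannot account for protein that never reached the digest.

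Laboratories do disagree on this ranking, so run a few flours both ways, in replicate, and compare every inhibitor.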